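A pharmacologist naturally assumes that a process stopped by the zinc chelator TPEN needs zinc. Yet TPEN also captures copper. Adding zinc back prevents both kinds of capture, so even a successful rescue can point to the wrong metal.

An immunologist likewise injects clodronate liposomes into a mouse's abdomen to kill the macrophages there. The liposomes also reach the blood and kill most liver macrophages, whose contribution may then be assigned to the abdominal cells. Each tool acts more widely than the conclusion admits.

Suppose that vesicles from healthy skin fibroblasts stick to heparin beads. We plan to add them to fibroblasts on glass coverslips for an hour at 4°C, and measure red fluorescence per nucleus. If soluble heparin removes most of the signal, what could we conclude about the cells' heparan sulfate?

Here too, a reagent's whole effect would be assigned to just one of the things it touches.

| Tool | Intended target | Further reach |
|---|---|---|
| TPEN | Zinc | Copper |
| Clodronate | Abdominal macrophages | Liver macrophages |
| Heparin | Heparan sulfate contacts | Other partners, possibly vesicle clumping |

The mechanisms differ, but the risk is again overstating the intended target. The beads add no independent support, since they also use heparin.

**What to know.** Heparan sulfate can be a barrier despite both observations. In fibroblasts, digesting it from either surface can increase attachment roughly 2- to 2.5-fold, perhaps by relieving charge repulsion or uncovering better sites. Reports conflict, so determine the direction yourself.

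**What to do.**
- Treat cells with heparinases I and III at 1.2 and 0.6 milliunits/mL for an hour at 37°C.
- Separately, digest vesicles overnight at room temperature with half those concentrations, then repurify and match particle counts.
- Include mock treatments and confirm removal.
- Choose imaging settings on a digested sample, aiming for linearity from 0.1 to 5 times control.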